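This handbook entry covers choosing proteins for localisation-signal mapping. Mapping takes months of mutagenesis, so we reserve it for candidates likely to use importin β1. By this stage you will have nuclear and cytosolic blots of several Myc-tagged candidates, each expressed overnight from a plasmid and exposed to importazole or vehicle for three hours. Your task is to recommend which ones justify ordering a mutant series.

1. Repeat with a non-nuclear Myc control under the same promoter, because importazole can lower transient expression levels, weakening both fractions.
2. Divide each candidate's nuclear drug/vehicle ratio by its cytosolic one, using marker-normalised signals. This cancels uniform losses, which could otherwise prompt pointless mapping.
3. Shortlist candidates scoring below one in three independent experiments, provided their nuclear bands exceed background and the control lacks similar nuclear loss. Blocked import need not raise cytosolic signal.
4. Check every construct in whole lysate before ordering, since the decline varies between labs and the control may not track your candidates.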